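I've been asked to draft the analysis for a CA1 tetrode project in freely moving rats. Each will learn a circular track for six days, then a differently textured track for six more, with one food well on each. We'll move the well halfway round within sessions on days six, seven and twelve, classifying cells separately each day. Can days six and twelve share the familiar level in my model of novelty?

Holding units for a week isn't necessary, since each classification uses a single session.

My hesitation is over giving one label to observations from different stages of an animal's education. If learning transfers, equally rehearsed conditions needn't be equivalent, and their average may describe neither.

Day twelve is familiar but second. In head-fixed mice, a second tactile belt can produce mainly goal-referenced coding that survives matched training. If rats do likewise, pooling would put my familiar mean midway between a low day six and a high day twelve. Day seven would exceed it, and I'd announce a novelty effect although nothing had worn off. Even the mouse results vary between labs, and extension to free movement is unestablished, so I can only suspect this and test it.

I'll keep three levels and report space-referenced, goal-referenced and intermediate fractions per rat. I'll also ask for counterbalanced tracks, matching by laps instead of days, and controls retested on their original track. The deciding comparison will be whether day twelve returns toward day six, supporting novelty, or stays near day seven beyond any drift in controls, supporting history.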